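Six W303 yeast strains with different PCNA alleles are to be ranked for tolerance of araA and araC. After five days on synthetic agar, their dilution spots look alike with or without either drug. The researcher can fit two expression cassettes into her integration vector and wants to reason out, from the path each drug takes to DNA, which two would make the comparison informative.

Inhibition requires entry, phosphorylation and then interference with DNA synthesis, so added genes should relieve the limiting step. On defined medium lacking thiamine, adenine, uracil and leucine, native entry suffices, making a transporter unnecessary. The first phosphorylation is what limits activity. Human deoxycytidine kinase activates araC but handles araA poorly, which calls for human adenosine kinase alongside it.

She should therefore express DCK and ADK in prototrophic strains on that medium. The pair suffices in W303, although confirming each enzyme's inferred role would take single-kinase strains.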